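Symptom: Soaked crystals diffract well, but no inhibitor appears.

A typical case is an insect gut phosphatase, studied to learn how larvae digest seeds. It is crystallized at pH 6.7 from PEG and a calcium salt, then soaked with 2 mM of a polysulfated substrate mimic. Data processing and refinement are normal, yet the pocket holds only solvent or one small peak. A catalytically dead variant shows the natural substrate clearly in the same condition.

The usual response is to soak longer or cocrystallize, but both keep the pH at which binding may be poor. A charged mimic's potency can fall by a factor of about a hundred within 2.5 pH units. Seeing substrate in the variant does not exclude this. Phosphates can pick up protons where sulfate esters cannot, so the mimic may need nearby carboxylates to be protonated.

1. Find where inhibition is strongest, as this matters most. Hold substrate constant and measure IC50 at several pH values, starting at the growth pH and continuing well beyond the activity optimum. If binding is already tight under growth conditions, no shift is needed.

2. Obtain Km at each pH. For a competitive inhibitor, use Ki = IC50/(1 + [S]/Km), where [S] is substrate concentration. Estimate occupancy at inhibitor concentration [L] as [L]/([L] + Ki), remembering that competing ions and packing can lower it.

3. Keep growing crystals as before, but transfer them into fresh solution at the most inhibitory pH they withstand. Buffer it heavily against carryover and the ligand itself.

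4. Include inhibitor near its solubility limit. If the data point to pH 3.0, a starting recipe is 0.6 M glycine, 20% PEG 3350, 20% glycerol and 9 mM inhibitor for 10–25 minutes at 16 °C. Adjust it to your compound and precipitant.

5. Cryoprotect without altering pH, buffer or inhibitor, or the ligand may leave. For that recipe, raise only PEG to 22% and glycerol to 30%. If diffraction deteriorates, soak more briefly or approach the pH in stages.

6. Inspect an omit map for the full molecule, orienting it by a distinctive substituent. A single tetrahedral peak suggests free sulfate or phosphate. If the pocket remains vacant, reconsider pH first.

This remedy has not been widely tested, and leaving out calcium may contribute to its effect. Assay with and without the salt to check.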